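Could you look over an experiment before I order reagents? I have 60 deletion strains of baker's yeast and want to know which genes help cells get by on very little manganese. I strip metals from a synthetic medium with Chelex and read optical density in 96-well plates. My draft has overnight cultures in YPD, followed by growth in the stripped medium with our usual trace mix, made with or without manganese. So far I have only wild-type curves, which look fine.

Change the trace mix first, because its iron could hide the strains you want. As little as 1 µM iron can rescue a bacterial mutant that copes poorly with manganese scarcity. That evidence is narrow, so check whether yeast behaves likewise.

Make a base that restores the other essential salts but omits manganese, iron and zinc. Preculture in it, since YPD carries metals over, and dilute 1:100 into five conditions: base, each metal separately at 1 µM, and all three together.

Pilot this with wild type and, ideally, a known sensitive mutant, because wild type alone cannot reveal masking. If yeast barely grows, add the smallest supplement that permits measurable growth and confirm that the mutant's defect survives.

Divide mutant by wild-type blank-corrected density in each condition, before the plateau. Keep strains whose ratio is below one in the base and nearer one with manganese, even if iron also helps.

Your base lacks several metals, so test specificity independently. Delete the manganese importers and ask whether each defect worsens, comparing against the importer-deficient parent.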